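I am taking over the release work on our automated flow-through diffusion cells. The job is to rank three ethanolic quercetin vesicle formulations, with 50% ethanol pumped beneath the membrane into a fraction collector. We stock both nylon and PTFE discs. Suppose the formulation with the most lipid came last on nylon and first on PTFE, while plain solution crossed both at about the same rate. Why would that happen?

I'd be seeing what happens in Franz cells, where nylon cuts the lipid-rich formulation's rate about threefold, holds more quercetin and lengthens lags. Pumping the receptor still leaves my formulation touching the membrane.

Perhaps vesicles associate with nylon, or perhaps drug binding most delays the formulation with the least free quercetin. Neither idea has been tested, and my choice is the same under both. Fast solution passage can't clear a disc. I'll rank all three on hydrophobic 0.2 µm PTFE, soaked for one hour in equal volumes of ethanol and water.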